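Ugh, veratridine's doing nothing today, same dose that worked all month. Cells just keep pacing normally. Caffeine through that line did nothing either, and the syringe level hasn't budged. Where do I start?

Start with that perfusion line. An unchanged syringe level and no caffeine response mean the drugs almost certainly aren't reaching the cells, so your veratridine is probably fine.

Move the outlet into a waste tube first, so that clearing it doesn't dump drug into the bath, and wear gloves and eye protection.

1. Check that the stopcock faces the right way, clamps are off and the valve opens. Tubing often stays stuck shut inside a pinch valve, so roll it or shift it along.
2. If it's gravity fed, make sure the syringe is vented and high enough. If it's pumped, check that the pump is running and the pusher is engaged.
3. Look for an air lock, especially at the stopcock and manifold, and gently prime with plain buffer. Don't force it, or a fitting may pop off and spray.
4. If it's still blocked, disconnect sections from the tip backward until it drips. Flush the blocked piece with warm distilled water to dissolve salt, or replace it. A spare line will get you going meanwhile.

Once you have your usual flow, try 10 mM caffeine on a fresh coverslip. A large, prompt transient or contracture confirms delivery, and you can return to your normal veratridine dose. Rinsing the line with distilled water each evening helps prevent a repeat.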